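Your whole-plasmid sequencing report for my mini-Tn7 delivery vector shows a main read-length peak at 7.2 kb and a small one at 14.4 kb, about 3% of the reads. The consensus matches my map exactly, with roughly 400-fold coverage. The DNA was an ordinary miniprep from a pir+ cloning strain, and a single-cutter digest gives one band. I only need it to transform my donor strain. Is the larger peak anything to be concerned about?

No, go ahead and transform your donor. A peak at 14.4 kb, exactly twice your plasmid's length, is almost certainly a dimer, meaning two copies joined head to tail in one circle. These form routinely in E. coli, and 3% is unremarkable for a miniprep.

Your other results fit that reading:

- A single cutter cuts a dimer twice, releasing two 7.2 kb pieces, so one band is just what you'd expect.
- An exact consensus at 400-fold coverage is strong evidence that the construct is right.

Most transformants will receive the monomer, and any that pick up the dimer still carry the same transposon, so there's no need to gel purify, prepare fresh DNA or resequence.

Use your usual transformation, for which 10 to 50 ng is plenty. The donor must also be pir+ for an R6K vector to replicate. If it's a DAP auxotroph such as MFDpir, include 0.3 mM DAP in the recovery medium as well as the plates. Then pick a single colony and freeze a stock for your matings.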